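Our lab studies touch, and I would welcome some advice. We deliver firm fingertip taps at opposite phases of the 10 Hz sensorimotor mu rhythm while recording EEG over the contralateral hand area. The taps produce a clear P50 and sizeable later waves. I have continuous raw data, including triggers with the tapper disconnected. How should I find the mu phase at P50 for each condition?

The standard choice, zero-phase filtering plus a Hilbert transform, borrows from the future. Conditions verified as opposite at onset can nearly coincide by P50, probably through backward leakage of later waves, even with flawless targeting.

Instead, Fourier transform raw segments ending at P50. Discard negative frequencies, double positive ones, apply a causal 7.5–12.5 Hz filter's complex response, invert, and keep the last angle.

The effect's size for touch is uncertain. Add your average tap response to the disconnected trials and run both analyses. Convergence there requires no true phase reset.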